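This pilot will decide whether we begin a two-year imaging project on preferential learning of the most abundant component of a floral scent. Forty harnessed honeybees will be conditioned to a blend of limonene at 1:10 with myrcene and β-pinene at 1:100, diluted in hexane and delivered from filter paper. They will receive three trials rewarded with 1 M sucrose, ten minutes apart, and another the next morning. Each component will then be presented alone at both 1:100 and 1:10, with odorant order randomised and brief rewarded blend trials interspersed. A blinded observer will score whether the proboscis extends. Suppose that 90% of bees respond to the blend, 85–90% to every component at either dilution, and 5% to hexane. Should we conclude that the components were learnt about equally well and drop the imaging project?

The 5% response to hexane tells us that the bees are not simply responding to the air puff or solvent. Randomised order and blind scoring make sequence effects and observer bias poor explanations for the flat result, and the rewarded blend trials guard against extinction. The three monoterpenes differ somewhat in volatility, but probably not enough to erase a tenfold excess of limonene. So we can trust that the bees respond to all three odorants.

To get from equal responding to equal learning, though, we need a stronger memory to produce a higher score. Does it here? Proboscis extension is all or none, and the trained blend itself reaches only 90%, or 36 of our 40 bees. The components recruit 34 to 36, which is essentially every bee we could expect to respond. Four spaced trials and rewarded refreshers could well lift a weaker myrcene memory over the response threshold, where it would score the same as a much stronger limonene memory.

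We might hope that the second dilution rescues the comparison. But a tenfold drop in concentration changed nothing for any component, so we have no evidence that either dilution lies where the assay can register a difference. More bees would only locate the same plateau more precisely. Nor does hexane tell us whether the responses are specific. Bees that learnt mainly limonene might generalise to other terpenes, and we have offered no unfamiliar odorant to find out.

Equal learning remains possible, but strongly unequal learning could give these same numbers, and separating the two costs days against a two-year decision. I am confident that this result would not justify dropping the project, although it gives no positive evidence for a preference either.

We should hold the decision and repeat the pilot below the ceiling, testing without rewarded refreshers and extending the matched dilutions downward until responses fall to around half. We should include a terpene absent from the blend to measure generalisation. If the three component curves still coincide in that range, with usefully narrow confidence intervals and above the novel odorant, we can reasonably drop the imaging.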